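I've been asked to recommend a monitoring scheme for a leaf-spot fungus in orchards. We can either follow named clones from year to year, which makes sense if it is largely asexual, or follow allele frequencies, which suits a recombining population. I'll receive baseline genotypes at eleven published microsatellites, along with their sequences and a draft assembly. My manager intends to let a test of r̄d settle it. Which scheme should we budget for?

Years of monitoring will hang on one test, and that test treats my eleven columns as unlinked loci. I need to check that first. Markers with separate names overlap in a panel for a pine needle fungus, so ours might too. That would likely bias r̄d upward, to an unknown degree, and could commit us to following clones that don't persist.

I'll get coordinates with blastn and bundle any markers that share or nearly share a position. If I find bundles, using one marker from each is the first thing to try. I can't recycle the old clone-corrected table, since fewer markers may collapse some genotypes. I'll call genotypes again, clone-correct, and run 999 permutations, then do it over with the alternates.

If that overturns the eleven-marker answer, I'll rely on the reduced set. I'll also remove an equal number of unrelated markers from the original, so I can tell my manager whether we may simply have lost power.

Mixed lineages can produce association too, so I'll test within each. I'll recommend following clones if association survives these checks. Otherwise I'll budget for allele frequencies, provisionally if power looks weak.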